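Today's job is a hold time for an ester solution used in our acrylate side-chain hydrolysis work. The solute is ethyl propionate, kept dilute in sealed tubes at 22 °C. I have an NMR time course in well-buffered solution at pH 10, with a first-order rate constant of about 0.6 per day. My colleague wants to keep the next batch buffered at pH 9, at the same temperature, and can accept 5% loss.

I divide the rate by ten for the one-unit drop in pH, giving 0.06 per day. The hold time is then −ln(0.95)/0.06, or about 20 hours.

I would distrust that scaling for a 2-(dimethylamino)ethyl acrylate polymer, where lowering the pH protects far less than hydroxide concentration suggests and a fast phase precedes a slow one. But ethyl propionate is a small, neutral molecule, with no neighbouring amines and no chain on which carboxylates accumulate. At both pH values, ordinary hydroxide attack dominates. One rate constant is enough, and I will write down 20 hours.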